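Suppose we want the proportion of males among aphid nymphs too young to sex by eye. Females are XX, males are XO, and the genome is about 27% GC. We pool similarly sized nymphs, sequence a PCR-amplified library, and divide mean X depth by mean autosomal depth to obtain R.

Depth is proportional to copy number times recovery. With male fraction m and equal DNA contributions, relative X copy number is 1 − m/2. Calling relative X recovery b gives R = b(1 − m/2), so m = 2(1 − R/b).

Assuming b = 1 can invent every apparent male, because PCR can lose AT-rich fragments. In the nematode Strongyloides ratti, an X just two points lower in GC can have b near 0.7. Findings vary between laboratories, so check yours. Setting m = 0 gives R = b, meaning that identically processed female replicates measure it directly.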